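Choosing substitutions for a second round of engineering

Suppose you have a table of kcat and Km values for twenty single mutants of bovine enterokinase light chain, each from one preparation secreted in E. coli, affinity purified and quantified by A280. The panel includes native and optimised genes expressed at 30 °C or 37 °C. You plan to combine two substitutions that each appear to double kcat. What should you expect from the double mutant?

Multiplying the gains predicts a fourfold improvement, but only if both belong to the mutations and act independently. The table cannot establish either point. With this enzyme, codon usage or expression temperature can shift apparent kcat severalfold even after active-site affinity purification, so either doubling could vanish when the substitutions share a gene.

1. Add gene version and expression temperature to every row, to reveal which comparisons with the parent are unmatched. Do not apply a correction factor. Native-codon genes often give higher values after expression at 30 °C, but the direction varies with variant and gene version.

2. Make at least two independent parent preparations per condition, because the reproducibility of these shifts is not established. Compare low-substrate specific activity and fitted constants on one plate.

3. Use that check before discarding data or reordering genes. If conditions differ more than replicates, match conditions across the panel. If replicates scatter widely, improve preparation and quantification. If only kcat and Km move, in step, rank by kcat/Km.

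4. In every case, remake the leading mutants and parent with one coding background, temperature, host, induction and purification, preparing each at least twice. This step matters most, because it removes the confound and shows how large a gain must be to exceed batch variation.

5. Compare kcat/Km, which tends to shift less with production. Where possible, also calculate kcat as Vmax divided by titrated active-site concentration. Titration corrects for inactive protein but leaves Km shifts and poor fits untouched.

6. Repeat the comparisons under a second shared condition, because even matched mutant-to-parent ratios can reverse.

7. Multiply the confirmed ratios to get a provisional expectation. Substitutions can interact, so the double mutant will need the same testing.

Combine the substitutions whose gains survive these checks, and leave the fourfold forecast out of your plans until they do.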